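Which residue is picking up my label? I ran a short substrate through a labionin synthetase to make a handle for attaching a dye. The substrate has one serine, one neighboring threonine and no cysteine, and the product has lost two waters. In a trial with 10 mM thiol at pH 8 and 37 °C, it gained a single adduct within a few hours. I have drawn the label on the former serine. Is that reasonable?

The usual rule assigns a readily formed adduct to dehydroalanine, and its weakness is that it overlooks activated dehydrobutyrine (Dhb). Inside a labionin ring, next to the central residue, Dhb can react substantially even under mild conditions. However, labionin requires cysteine, and your substrate has none, so that ring cannot have formed. Your Dhb should remain the poor Michael acceptor that it normally is in a linear chain. Keep your assignment to the serine-derived dehydroalanine, confirm the position with routine MS/MS, and go ahead with the dye.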